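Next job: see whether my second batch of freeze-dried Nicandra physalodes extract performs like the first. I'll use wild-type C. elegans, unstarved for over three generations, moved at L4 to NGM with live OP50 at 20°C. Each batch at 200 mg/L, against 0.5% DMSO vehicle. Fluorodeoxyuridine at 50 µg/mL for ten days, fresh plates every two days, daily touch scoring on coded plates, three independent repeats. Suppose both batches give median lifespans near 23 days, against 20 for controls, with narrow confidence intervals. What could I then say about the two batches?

Both batches raise median lifespan from about 20 to 23 days, an extension of roughly 15%. They are tested at the same dose against the same vehicle, with shared fluorodeoxyuridine treatment, coded scoring and three independent repeats, so the comparison is fair.

Since the OP50 is alive, the extract might slow bacterial growth and extend lifespan through reduced feeding. That would matter for a claim that it acts directly on the worm. Here, though, the question is whether the second batch reproduces the first in this assay. Both meet the same bacteria under the same conditions, and a matching extension counts as matching performance whichever route produces it.

Give the between-batch difference with its confidence interval, accounting for repeat, alongside the survival curves. With narrow intervals around the same median, a large difference in performance is unlikely.

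You could say that the second batch performs like the first at 200 mg/L under these conditions, with each extending median lifespan by about three days, or 15%, over vehicle.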